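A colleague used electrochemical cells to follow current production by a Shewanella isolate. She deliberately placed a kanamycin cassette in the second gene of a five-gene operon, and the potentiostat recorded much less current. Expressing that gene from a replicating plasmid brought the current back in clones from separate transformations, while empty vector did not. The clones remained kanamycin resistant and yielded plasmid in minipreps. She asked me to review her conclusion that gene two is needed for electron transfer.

The traces show rescue, but she still needs to establish which genes came back. The cassette may silence genes three to five. A single crossover between plasmid and chromosome, downstream of the cassette, would place the plasmid promoter and an intact gene two ahead of them. A double crossover could remove the cassette entirely.

Her controls leave the first route open. Resistance survives a single crossover, free plasmid can coexist with an integrated copy, and empty vector has no matching insert. Separate transformations can all end the same way. Evidence for this mechanism is indirect and narrow, so I cannot say how likely it is here. I recommend these steps, above all the first two.

1. Harvest cells from the actual electrode runs for wild type, mutant, empty-vector control and rescued clones. Measure expression of genes three to five by RT-qPCR or immunoblot.
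2. Examine the locus in those rescued clones. Look for repair using chromosomal primers outside the cloned segment. Look for integration using vector-to-chromosome junction PCR or a Southern blot.
3. Read the results together. Restored current with the later genes still silent means gene two suffices for rescue. Restored downstream expression means those genes could account for none, some or all of the recovery.
4. If the answer is ambiguous, make an unmarked in-frame deletion and supply gene two from a distant site with minimal shared sequence. Alternatively, give the cassette mutant only genes three to five. Verify expression in either design.
5. Compare any other alleles. If an insertion silences the later genes equally, preserves gene two's relevant function and gives normal current, downstream loss alone is unlikely to explain her defect.

Gene two may well matter. If the original mutant proves to express the later genes normally, this concern largely disappears.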